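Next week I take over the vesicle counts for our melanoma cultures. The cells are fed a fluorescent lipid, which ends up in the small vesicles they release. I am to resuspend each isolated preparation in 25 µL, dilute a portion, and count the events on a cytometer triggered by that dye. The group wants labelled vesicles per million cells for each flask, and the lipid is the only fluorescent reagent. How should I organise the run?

The 25 µL makes me pause, because I associate it with undercounting CD63. With at least one antibody, incubating 1 × 10^7 labelled melanoma vesicles in that volume gives about a quarter of the positive percentage seen in 100 µL at the same antibody concentration. It even survives a doubling of the antibody, which is why a new antibody deserves a comparison of volumes.

That loss belongs to the antibody incubation, though, and I don't have one. My vesicles are already fluorescent when they leave the cells. The 25 µL is simply the liquid I resuspend them in, so there is no staining volume to compare. An ordinary counting run is what I need.

1. I will count the cells in each flask at harvest and process all the media identically, noting each final suspension volume.

2. I will check the cytometer with fluorescent beads, then hold the trigger threshold and flow rate fixed.

3. I will run filtered buffer, vesicles from unlabelled cells, and dye-containing medium processed without cells. These show me the background, including any particles formed by the dye or medium.

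4. I will run a dilution series and work where the event rate falls in proportion to dilution while brightness stays steady. That guards against several vesicles being read as one event.

5. I will acquire a known volume of each sample in replicate, and confirm on a spare portion that detergent removes the events.

6. I will subtract the matching blank, divide by the volume acquired, and multiply by the dilution factor and the full suspension volume. Dividing by the cell number in millions gives the requested figure, which I will describe as labelled vesicles because the dye does not reveal every particle.

I will keep the 25 µL resuspension and count the samples as planned.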